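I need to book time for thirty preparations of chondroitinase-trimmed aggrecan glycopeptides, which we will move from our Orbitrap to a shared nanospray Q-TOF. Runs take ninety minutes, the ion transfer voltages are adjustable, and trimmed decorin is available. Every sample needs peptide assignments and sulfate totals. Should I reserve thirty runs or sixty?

Sixty assumes that a fragile group needs its own protective measurement. But fragility under deliberate collisions doesn't establish fragility on entering an instrument, where the energy is probably much lower. If the sulfates reach the survey scan, thirty extra negative-mode runs would spend 45 hours largely repeating totals I already had.

With gentle positive nanospray, chondroitin sulfate glycopeptides appear to lose little before HCD, so one run gives sequence from fragments and sulfate number from the precursor. That rests on one setup, though, and this instrument's transfer optics could be harsher.

I will provisionally book thirty positive runs, preceded by a decorin pilot at low transfer voltages. Its precursors should carry about one sulfate per GalNAc near the linker, without strong exactly coeluting companions 79.9568 Da lighter. If they do, I will confirm the booking and count from MS1. Otherwise I will soften the source and retest first.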